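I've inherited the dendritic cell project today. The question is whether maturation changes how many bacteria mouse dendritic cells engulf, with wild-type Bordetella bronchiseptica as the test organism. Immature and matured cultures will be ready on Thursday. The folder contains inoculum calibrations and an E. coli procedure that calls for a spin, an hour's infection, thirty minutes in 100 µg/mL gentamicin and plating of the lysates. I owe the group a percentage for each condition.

That dose catches my eye, because clearing this species in thirty minutes can take ten times more, around 1 mg/mL. If only 0.01% gets inside, leftover external bacteria could dominate my percentages. The higher figure isn't established for my system, so I'll give whole inocula 0.25, 0.5, 1 or 2 mg/mL for thirty minutes without cells, wash, and plate everything. I'll keep the lowest dose that reliably leaves nothing growing. I'm also crossing out the spin, since it speeds cytotoxicity and leaky cells can't shelter what they've engulfed.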